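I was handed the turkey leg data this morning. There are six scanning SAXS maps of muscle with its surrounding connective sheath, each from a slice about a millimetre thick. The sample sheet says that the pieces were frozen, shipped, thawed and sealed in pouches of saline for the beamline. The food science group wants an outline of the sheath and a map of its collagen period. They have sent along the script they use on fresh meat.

Can I rely on collagen peaks to find the sheath? Its toughness is no guarantee. In tissue set in Technovit 9100, those peaks can vanish even though the muscle peaks persist at around 1.4 times their native q. But the whole history here is freezing, thawing and saline, with no solvent or resin. That leaves collagen near native, so I will run their script with its normal windows.

I will subtract the pouch and saline background, take meridional sectors, and fit orders five and six near 0.47 and 0.56 nm⁻¹. I am skipping order three because muscle scattering can overlap it. Pixels with clear peaks will form the sheath outline, and D = 2πn/q will give the period for each order n. I expect about 64–67 nm.

As routine, I will look for a raised sixth-to-fifth intensity ratio in case a pouch leaked and dried. Freezing can weaken the muscle peaks and change their intensity ratio, but neither requested map depends on them. I can go ahead.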